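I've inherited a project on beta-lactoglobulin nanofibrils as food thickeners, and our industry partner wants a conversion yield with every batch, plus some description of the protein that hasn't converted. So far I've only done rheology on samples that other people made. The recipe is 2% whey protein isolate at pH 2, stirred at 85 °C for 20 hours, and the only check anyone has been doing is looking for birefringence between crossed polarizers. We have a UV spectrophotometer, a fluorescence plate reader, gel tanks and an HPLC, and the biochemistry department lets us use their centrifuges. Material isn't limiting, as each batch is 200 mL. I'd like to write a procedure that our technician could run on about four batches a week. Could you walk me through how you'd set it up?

I'd separate fibrils from unconverted material with 100 kDa centrifugal filters, measure the filtrate for yield, and characterize it by HPLC and gels. At pH 2 and 85 °C, the protein hydrolyzes and only some of the peptides assemble, so the unconverted fraction will be mostly peptides.

Have the technician save an unheated sample and weigh each batch before and after heating to correct for evaporation. Dilute the product to about 1 mg/mL in pH 2 water, working by weight because it is viscous. Spin triplicate 2 mL portions at about 3,000 g for 20 to 30 minutes, wash three times with pH 2 water, and pool and weigh each portion's filtrates. During setup, confirm that the last wash contains almost no protein and that unheated protein passes through, since anything retained counts as fibril.

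Measure the filtrates and the unfiltered dilution by BCA, using your own isolate as the standard. A280 is quicker, but aromatic residues may divide unevenly between fractions. Percent conversion is 100 times the difference between total and filtrate protein mass, divided by total. Roughly 20 to 50% would be unsurprising. For the first few batches, assay the retentate too, aiming for 90 to 110% recovery. If filters clog, pellet diluted samples at about 100,000 g for an hour instead, but stick with one method because their yields differ.

Run the filtrate on a C18 column with a 5 to 60% acetonitrile gradient in 0.1% TFA, detecting at 214 nm. Report remaining intact beta-lactoglobulin against a standard, plus the peptide fingerprint. Add a reducing Tricine gel for sizes, as ordinary glycine gels lose small peptides.

Retained material can include nonfibrillar aggregates, so also read thioflavin T fluorescence (20 µM dye in pH 7 buffer, excitation 440 nm, emission 485 nm) against a reference batch. Four batches should take about two days together. Run one batch on three separate days first, so your partner knows how large a difference is meaningful.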